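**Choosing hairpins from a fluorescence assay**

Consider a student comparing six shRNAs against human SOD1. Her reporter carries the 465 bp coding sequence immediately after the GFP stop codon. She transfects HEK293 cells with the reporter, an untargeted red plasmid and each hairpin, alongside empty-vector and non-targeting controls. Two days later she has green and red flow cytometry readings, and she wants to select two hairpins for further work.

Reporter inserts of roughly 1.5–3 kb can make good hairpins look mediocre, especially at sites far from GFP, and should be divided into separate reporters of about 400–650 bp. This insert is only 465 bp, so it needs no splitting and the usual ranking is appropriate.

For each colour, multiply the percentage of positive cells by their geometric mean fluorescence, then divide by the empty-vector value. Percentage knockdown is 100 × (1 − relative green/relative red). Choose the two strongest hairpins with relative red near one, and confirm them on native SOD1 mRNA.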